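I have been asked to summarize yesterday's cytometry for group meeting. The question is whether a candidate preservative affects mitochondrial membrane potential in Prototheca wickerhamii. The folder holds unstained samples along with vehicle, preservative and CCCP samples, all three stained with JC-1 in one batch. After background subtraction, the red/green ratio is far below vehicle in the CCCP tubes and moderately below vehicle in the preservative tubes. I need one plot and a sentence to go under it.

In this species an uncoupler can push the JC-1 ratio upward, and I would withhold a direction if that control had risen, stayed flat or been left out. Here CCCP lowered the ratio in the same staining batch, so the dye responds as expected and the ordinary reading applies. I will divide each replicate's ratio by its matching vehicle ratio and plot the preservative beside CCCP. My sentence will be: "The preservative lowered the JC-1 red/green ratio, consistent with mitochondrial depolarization, and CCCP produced the expected decrease."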